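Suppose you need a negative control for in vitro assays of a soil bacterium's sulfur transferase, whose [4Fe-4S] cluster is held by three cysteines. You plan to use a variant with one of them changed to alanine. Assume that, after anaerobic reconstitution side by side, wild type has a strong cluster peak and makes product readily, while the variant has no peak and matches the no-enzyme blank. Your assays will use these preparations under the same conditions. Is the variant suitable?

**1. When does a single substitution make a poor control?**

It fails when the reconstituted protein still works. Thermotoga maritima LarE missing one cysteine ligand shows nearly normal cluster absorbance after reconstitution and gives about two-thirds of the wild-type assay signal.

**2. Which fact settles this case?**

This variant lacks both the peak and activity even after reconstitution. The active, cluster-containing wild type shows that the treatment and assay work.

**3. What should you do?**

No further substitutions are needed. Use the single variant as your negative control, as planned.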